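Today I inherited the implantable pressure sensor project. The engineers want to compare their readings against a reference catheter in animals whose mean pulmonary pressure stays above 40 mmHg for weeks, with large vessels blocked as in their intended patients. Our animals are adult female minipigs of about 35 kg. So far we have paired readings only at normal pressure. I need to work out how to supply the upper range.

My first thought was repeated clot injections, but the clot would dissolve between visits. Microspheres would last but settle too far out. Mixing in short bits of suture would probably leave me below 40 mmHg, and I cannot assume that extra bits would fix that. What I need is length. Long silk strands lodge in the main and lobar arteries, presumably tangled, and become coated with fibrin. They work without carriers or drugs.

The support for this is slim and comes from young males of 25–30 kg. My animals differ in breed, sex and size, so I will request a pilot before committing sensors.

For each session I will have 30 sterile strands of size 0 silk, each 15 cm long. Under anesthesia, I will use room air and maintain normocapnia to keep vascular tone from confusing the readings. I will seat a long 6 Fr sheath in one pulmonary artery and swap its valve for a Y-connector, so a fine catheter can record throughout. Each strand gets its own forceful flush from a 10 mL saline syringe. I should allow an hour for 15–30 strands.

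I will start with the smaller left territory, do the right the following week, and return to the left in week three. On the right I must get past the early cranial lobe branch, leaving it open for diverted blood.

My cutoffs are mean pulmonary pressures above 40, then 45, then 50 mmHg. I will quit sooner if output drops, mean systemic pressure goes under 60 mmHg or contrast shows total occlusion. The application must acknowledge possible deaths from acute right ventricular failure.

Four weeks after session three, I hope to see around 50 mmHg, with central plugs on angiography and at necropsy. If I fall short, I will find out where the strands went before changing anything else.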